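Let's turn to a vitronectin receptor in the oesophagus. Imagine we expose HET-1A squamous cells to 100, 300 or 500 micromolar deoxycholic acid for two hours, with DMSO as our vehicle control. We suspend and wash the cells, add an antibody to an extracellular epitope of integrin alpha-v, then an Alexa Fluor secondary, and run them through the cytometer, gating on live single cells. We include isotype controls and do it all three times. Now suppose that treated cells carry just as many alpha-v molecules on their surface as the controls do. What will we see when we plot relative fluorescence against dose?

Let's draw the chain from molecule to signal. The primary antibody binds alpha-v on the outside of an intact cell, the secondary binds the primary, and the cytometer adds up the fluorescence from that cell. With the same number of surface molecules, we should get the same signal unless treatment changes how well we detect them. A cell that merely rounds up still carries the same total label.

Could deoxycholic acid let antibody reach the internal pool? It is a detergent, but even 500 micromolar is below its micellar range of a few millimolar. The top dose may injure some cells, yet a membrane open enough to admit an antibody will also admit a small viability dye. With a dye-based live gate, we would lose some events without brightening those we keep.

Could treatment hide the epitope? Integrins change conformation, which would matter with an activation-sensitive antibody, but nothing suggests we are using one. We also wash before staining, so little bile acid remains to disturb binding. Any epitope loss from suspending the cells should be similar across identically handled samples.

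Finally, stressed cells can change their autofluorescence or nonspecific binding. For a well-expressed integrin, background is usually a small fraction of the signal, so it would have to change severalfold to bend the curve much. Isotype controls at each dose would reveal that and let us subtract it.

So when we plot background-subtracted median fluorescence relative to DMSO, we should see an essentially flat line at about 1, or 100%, across 100, 300 and 500 micromolar, with ordinary scatter between repeats. The alpha-v histograms should largely overlap and sit well above the isotypes. We may recover fewer live cells at the highest dose, but each should be about as bright as a control cell.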